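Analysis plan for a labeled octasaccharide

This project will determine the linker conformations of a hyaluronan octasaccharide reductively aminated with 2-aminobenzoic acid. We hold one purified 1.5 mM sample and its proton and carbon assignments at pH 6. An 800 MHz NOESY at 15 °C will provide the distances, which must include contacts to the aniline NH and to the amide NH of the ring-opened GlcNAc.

A model built straight from pH 6 data could mistake missing aniline NOEs for disorder. Even pH 8, suggested by generic rates, may leave that proton exchanging too quickly. We will therefore screen 1D spectra at 15 °C from pH 6 to about 10, most densely above 8.5, and select the point where the weaker linker NH is clearest. We anticipate about 9.4, with the amide still observable, but that expectation rests on one related compound. We will report the ensemble as applicable near neutrality only if its proton and carbon shifts differ negligibly from our existing assignments.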